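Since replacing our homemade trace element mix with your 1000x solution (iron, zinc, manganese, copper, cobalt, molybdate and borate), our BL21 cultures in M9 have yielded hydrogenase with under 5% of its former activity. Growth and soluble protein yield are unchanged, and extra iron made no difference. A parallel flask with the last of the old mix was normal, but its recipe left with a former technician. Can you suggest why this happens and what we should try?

The likeliest cause is that our solution contains no nickel, while your old mix probably did. Assuming yours is a [NiFe]-hydrogenase, the cells will grow normally and make soluble protein without nickel, but cannot finish the active site, and extra iron cannot substitute. BL21 is especially vulnerable because its defective fnr gene leaves nickel uptake poor.

Here is what I would try:

1. Make a 100 mM stock of nickel chloride hexahydrate (23.8 mg/mL in water) and filter-sterilise it. Wear gloves and avoid the dust, as nickel salts are sensitising and carcinogenic. Keep it separate from the trace solution so you can adjust it independently.
2. Split one culture grown with our mix and add 0, 1, 10, 30, 100 and 300 µM nickel at induction. Keep iron, aeration and temperature constant, and include an old-mix flask if any remains. Test the whole range, since the best dose varies between systems and labs for unknown reasons. With the enzyme's own HypA and HypB co-expressed, 1 µM can be enough and more can lower activity, while other systems improve up to about 100 µM. The highest doses may slow growth in M9.
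3. Compare specific activities, and adopt the lowest concentration that gives full activity. Recovery with nickel alone settles the question. It needs to be present during expression, so adding it to your inactive preparations is unlikely to rescue them.
4. If recovery is incomplete, the zinc, cobalt or copper in our mix may be competing with nickel. Repeat the best condition with our solution at one fifth strength, restoring the iron separately, and with iron and nickel alone.
5. If activity is still low, try LB with 0.3 to 0.5 mM nickel to keep production going. For a lasting fix in M9, co-express a nickel permease such as HoxN or NixA, then titrate again from 1 µM, as high doses may now harm growth and activity.

Don't throw away the old bottle, because even a few drops are enough for ICP-MS, which would recover the metal composition of the lost recipe. Ask for selenium too, which matters if your enzyme is a [NiFeSe] type. If it is an [FeFe] enzyme, nickel won't help, and I would go straight to that analysis and the diluted-mix test.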